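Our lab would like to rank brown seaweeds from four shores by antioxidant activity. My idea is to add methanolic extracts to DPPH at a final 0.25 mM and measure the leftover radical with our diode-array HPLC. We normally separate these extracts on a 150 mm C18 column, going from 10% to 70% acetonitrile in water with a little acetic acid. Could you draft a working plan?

First remove the acetic acid, which degrades the radical even at 2.5 mM DPPH. Then test the gradient, because a watery, unbuffered start can turn DPPH into DPPH-H with no seaweed present. This happens on Zorbax Eclipse XDB-C18, sometimes wiping out a 1 mM peak, so treat it as a risk for your setup.

Inject fresh 0.25 mM DPPH by itself using your gradient, then using constant 60% acetonitrile, with identical flow and volume. Follow the radical at 517 nm and DPPH-H at 330 nm. If areas and ratios match, stay at that concentration.

If the gradient lowers the radical and raises DPPH-H, put a 0.5–2.5 mM series through it. Look for where radical area divided by DPPH-H area stops climbing, with the detector still in range. Your first trial should be on that plateau, for instance 2.5 mM in the final mixture if it begins at 2 mM. Redo the paired injections there. Starting with more acetonitrile is another option, separation permitting.

Finally, check the conditions with one extract, and rank the seaweeds by 100 × (1 − sample area/control area), using a DPPH-only control on the same gradient.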